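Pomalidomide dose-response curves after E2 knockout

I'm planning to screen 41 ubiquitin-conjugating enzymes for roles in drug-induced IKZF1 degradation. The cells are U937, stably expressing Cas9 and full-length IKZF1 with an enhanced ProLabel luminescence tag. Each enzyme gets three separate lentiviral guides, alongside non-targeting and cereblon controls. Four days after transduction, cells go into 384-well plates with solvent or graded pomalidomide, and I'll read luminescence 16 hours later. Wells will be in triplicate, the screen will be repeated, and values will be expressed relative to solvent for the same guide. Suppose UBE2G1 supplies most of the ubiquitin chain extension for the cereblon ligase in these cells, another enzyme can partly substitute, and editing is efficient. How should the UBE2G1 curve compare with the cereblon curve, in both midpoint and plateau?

Luminescence tracks the IKZF1 remaining after synthesis and degradation compete for 16 hours. Pomalidomide recruits IKZF1 to cereblon, and E2 enzymes then build the ubiquitin chain. Without cereblon there is no recruitment. Without UBE2G1, recruitment continues, but the substitute enzyme makes degradative chains more slowly.

Leftover UBE2G1 protein could soften the phenotype, but four days of U937 growth allows several doublings plus turnover, so efficient editing should leave little by the readout.

The cereblon curve should therefore stay nearly flat at about 100% of solvent, with no meaningful midpoint. The UBE2G1 curve should fall between that and the non-targeting curve. Its midpoint should shift to higher pomalidomide concentrations than the non-targeting midpoint, because more cereblon must be occupied to achieve comparable degradation. Its high-dose plateau should lie clearly below cereblon's but probably above the non-targeting floor, since extra drug cannot accelerate chain extension once cereblon is saturated. The better the substitute works, the smaller that plateau gap will be, so expect the clearest protection at low to intermediate doses.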